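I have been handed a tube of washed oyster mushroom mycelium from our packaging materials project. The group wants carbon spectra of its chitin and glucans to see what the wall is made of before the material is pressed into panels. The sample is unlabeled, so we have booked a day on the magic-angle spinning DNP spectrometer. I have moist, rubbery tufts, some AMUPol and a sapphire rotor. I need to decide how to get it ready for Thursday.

I should grind the mycelium in the radical solution for a full 10–15 minutes. My instinct was to stir it in and let it sit, but that can give no enhancement however long I wait. The wall is dense and partly hydrophobic, so the radical probably needs mechanical help to get near the polymers.

I will put about 5 mg in a small mortar with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). After grinding, I will pack about 3 mg, still wet, and cool it to about 100 K.

My first measurement will be the microwave on/off intensity ratio at 99–105 ppm, since bright glycerol peaks would not prove that the wall is polarized. I am hoping for roughly 30, with a buildup time of 3–5 seconds. Losing that gain would mean about 900 times more averaging. If only the solvent is enhanced, I will regrind. If nothing is, I will check the radical and microwaves.

These targets rest on thin evidence and may differ for oyster mushroom, so I will test before starting anything long.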